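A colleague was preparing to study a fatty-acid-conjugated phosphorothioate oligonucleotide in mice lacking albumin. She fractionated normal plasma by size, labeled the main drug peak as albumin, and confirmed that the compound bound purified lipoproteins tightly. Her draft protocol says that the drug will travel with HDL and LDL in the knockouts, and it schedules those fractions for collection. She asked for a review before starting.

Most people would begin as she did, by crossing out albumin and handing the drug to the next familiar lipid carrier. That reasoning considers only the fatty acid. The phosphorothioate backbone also binds proteins, including histidine-rich glycoprotein (HRG), which holds it with low-nanomolar affinity and is close to albumin in size. Her peak label is therefore an assumption, and her collection scheme could discard most of the drug.

The essential revision is to rank all plausible carriers by abundance and affinity together. She should first measure Kd for both conjugated and unconjugated oligonucleotide against HRG, transferrin, albumin, HDL and LDL. Fluorescence polarization with 2 nM probe is suitable.

Next, she should divide each carrier's molar binding-site concentration by its Kd to obtain a weight, w. Its share of a trace dose is approximately w/(1 + Σw). For illustration, LDL at 0.1 µM with a Kd of 4 nM scores only 25, whereas a protein at 1 µM with the same Kd scores 250. Tight binding to an isolated lipoprotein says little about who wins in plasma.

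She should then set albumin to zero, substitute concentrations measured in the knockouts, where most other proteins roughly double, and total the shares by elution window. The likely prediction is a main peak still at 60–80 kDa, with little lipoprotein signal.

To check this, she should collect the entire profile from both whole plasmas, include free probe and unconjugated controls, and titrate each plasma for overall affinity. Finally, selective depletion followed by add-back should establish which protein carries the signal.

These checks matter because the knockout evidence is sparse and HRG remains only a candidate. The calculation is also a rough equilibrium guide. Short-lived complexes can separate during chromatography, and therapeutic concentrations may fill a scarce carrier. I recommend proceeding once the binding panel and collection scheme are widened.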